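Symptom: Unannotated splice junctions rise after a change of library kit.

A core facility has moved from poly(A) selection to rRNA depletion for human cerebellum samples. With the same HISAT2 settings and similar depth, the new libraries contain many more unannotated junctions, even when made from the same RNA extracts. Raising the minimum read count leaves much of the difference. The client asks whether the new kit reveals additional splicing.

**Likely cause:** Depletion retains intronic RNA full of repeats such as Alu elements. When an unspliced read differs slightly from its source, the aligner may bridge two nearby copies with a false intron. Expect this in around one percent of spliced alignments from poly(A) brain libraries, and five to eight times that after depletion. Motif, overhang and recurrence filters can all pass these junctions.

**Fix:** Process both sets with EASTR before counting or assembly. It aligns the sequences surrounding each junction's two ends and keeps dissimilar pairs. It judges similar pairs by their position, their genomic copy number and whether the joined exon ends map contiguously. Delete the flagged alignments, and screen the guide annotation as well. Do not simply mask all repeats, which would lose real junctions.

**Verify:** Experimental support for the flags is limited, so check that removals are overwhelmingly unannotated and have weak SpliceAI scores. Give the client each kit's flagged fraction and a fresh count of distinct junctions. Only the leftover difference is a candidate for additional splicing.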